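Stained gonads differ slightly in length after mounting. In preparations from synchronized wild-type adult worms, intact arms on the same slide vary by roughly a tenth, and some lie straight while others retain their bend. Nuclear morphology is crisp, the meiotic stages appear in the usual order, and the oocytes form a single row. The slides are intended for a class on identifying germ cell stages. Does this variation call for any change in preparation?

No, your preparation is working well. A length difference of about a tenth is expected from normal variation between worms and slight stretching during mounting. The arm is naturally U-shaped, and whether it keeps its bend depends on how it is released and settles. Crisp nuclei, the usual order of stages and a single row of oocytes are what matter for this class.

Have students find the distal tip and follow the arm toward the oocytes, identifying stages by nuclear appearance. With a DNA stain, they should see round nuclei and occasional mitotic figures in the progenitor zone, crescents in the transition zone, thick threads in pachytene, condensing chromosomes in diplotene, and six bivalents in diakinesis. Remind them to focus up and down when counting bivalents, which rarely share one plane.

Straight arms are easiest for beginners, so note the positions of a few, and use the bent ones to show how the gonad fits inside the animal. If the stain is fluorescent, keep the sealed slides in the dark at 4°C until class.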